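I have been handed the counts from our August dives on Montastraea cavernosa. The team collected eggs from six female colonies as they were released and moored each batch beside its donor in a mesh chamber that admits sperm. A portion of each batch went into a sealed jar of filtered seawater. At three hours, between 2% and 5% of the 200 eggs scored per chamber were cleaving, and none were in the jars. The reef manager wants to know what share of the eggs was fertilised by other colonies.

The donors are female. This coral has separate sexes, so these eggs did not leave the colony bundled with its own sperm, and that settles how I read the counts.

With a hermaphrodite able to fertilise itself, I would hesitate over numbers this low. A few percent in open chambers could be entirely selfing, even beside jars with no embryos, since selfing can begin hours late and escape a three-hour check. I would need genotypes from larvae and adults before crediting any neighbour. My six donors supplied no sperm, so whatever fertilised their eggs came from another colony. The ordinary calculation will do.

First, I will look through the scored samples to confirm that the embryos show regular cleavage and that broken eggs were not counted.

Second, I will match each jar to its chamber. Here the jars test for sperm picked up during collection and for eggs dividing without sperm. They show no sign of either.

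Third, I will divide cleaving eggs by eggs scored for each female and subtract the proportion in her jar. Every jar is at zero, so the values stay between 2% and 5%.

Fourth, I will average the six values and calculate a confidence interval with the female as the replicate. Eggs in one chamber shared a mother and a patch of water, so treating all 1,200 as independent would overstate my precision.

Fifth, I will list the date, release time, position and exposure period beside each value, since the figures describe moored eggs on those particular nights.

I will tell the manager that other colonies fertilised 2% to 5% of the eggs in our chambers. Genotyping could identify which males contributed, but nobody has asked that, and I see no reason to order it.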